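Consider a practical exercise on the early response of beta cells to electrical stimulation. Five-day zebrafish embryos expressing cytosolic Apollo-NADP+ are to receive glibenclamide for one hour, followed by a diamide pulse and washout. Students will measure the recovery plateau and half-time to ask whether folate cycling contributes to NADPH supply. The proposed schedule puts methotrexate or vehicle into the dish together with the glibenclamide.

Adding inhibitor and stressor together is customary, but it can conceal an effect when the stress is long. Over eight hours, methotrexate co-treatment removes the plateau drop that final-hour addition reveals in these cells.

Here the entire stress lasts one hour. Adding methotrexate at the start therefore gives exactly the same exposure as adding it for the final hour, and there is nothing to reschedule. Add 20 µM glibenclamide together with 50 µM methotrexate or vehicle, image an hour later, and report plateau and half-time as planned, as results for one hour of stress.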